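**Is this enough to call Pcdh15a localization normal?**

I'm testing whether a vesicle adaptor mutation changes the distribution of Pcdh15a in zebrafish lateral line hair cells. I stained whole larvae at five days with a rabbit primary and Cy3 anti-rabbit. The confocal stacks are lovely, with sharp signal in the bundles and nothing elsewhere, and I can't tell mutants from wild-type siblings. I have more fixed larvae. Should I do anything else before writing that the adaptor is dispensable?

**Best answer**

Yes, restain with tyramide amplification. "Nothing elsewhere" in your siblings means that any Pcdh15a passing through the cell body is already below detection. Mutants could lose nearly all of it and your pictures would look the same, since a weakened supply may still fill the bundles.

Split the remaining larvae. Stain one set with Cy3 to assess bundles, and take the other through these steps after the primary:

1. Wash 5 × 30 minutes in PBS/0.01% Tween-20.
2. Fix again in 4% paraformaldehyde for 20 minutes, then rinse and reblock.
3. Leave in biotinylated anti-rabbit (1:250) at 4°C overnight, then repeat step 1.
4. Let the avidin and biotinylated peroxidase from a Vectastain Elite ABC kit stand together for 20 minutes, each at 1:100 in block without azide. Give the larvae 25 minutes in this.
5. Wash at least 4 × 5 minutes.
6. Add fluorescent tyramide (1:50 in prewarmed amplification buffer) for 20 minutes.
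7. Stop in cold 0.1 M Tris (pH 7.5)/0.15 M NaCl/0.1% Tween-20, and wash in several more changes.
8. Mount in antifade and image entire cells in confocal slices of about 0.8 µm.

What matters most is getting wild-type cell bodies convincingly above background before you compare anything. Titrate the primary (you may need less) and the development time, staying short of the plateau, then lock those conditions for both genotypes.

You'll want no-primary larvae to catch sticky secondary and endogenous biotin or peroxidase, plus Pcdh15a-deficient larvae to confirm that the cytoplasmic signal depends on your protein.

Score cell bodies apart from bundles, and don't calculate fold changes or count fine puncta, because the deposit is nonlinear and spreads. Support for this approach is limited and qualitative, so let your two sets show whether it helps with your antibody.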